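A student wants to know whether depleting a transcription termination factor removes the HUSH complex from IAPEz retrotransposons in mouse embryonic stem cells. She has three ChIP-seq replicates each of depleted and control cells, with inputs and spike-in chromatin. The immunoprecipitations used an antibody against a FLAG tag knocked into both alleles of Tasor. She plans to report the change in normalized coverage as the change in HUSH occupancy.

The tag is on TASOR, the subunit that defines HUSH. ChIP counts a protein in every complex that carries it. For MPP8, signal is therefore proportional to H + I, where H is HUSH-bound protein and I is independently bound protein, notably at TRIM28-bound LTR elements such as IAPEz. That sum can rise while H falls, so an MPP8 experiment would need TASOR in every condition and stratification by TRIM28. Her signal already follows H, so its ratio estimates H(depleted)/H(control). She should calculate log2(depleted/control) from normalized coverage and report it as planned.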